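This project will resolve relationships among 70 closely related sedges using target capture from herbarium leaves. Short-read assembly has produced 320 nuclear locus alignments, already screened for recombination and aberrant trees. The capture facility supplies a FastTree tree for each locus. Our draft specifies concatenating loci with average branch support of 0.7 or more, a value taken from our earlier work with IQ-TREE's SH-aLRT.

We will not apply 0.7 to the facility's trees. FastTree's SH-like values tend to sit well above SH-aLRT values, so a threshold that removes a large share of loci under IQ-TREE may remove hardly any. The difference arises in tree scoring, and obtaining loci by capture offers no protection.

All alignments will instead be run through `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. A locus will qualify if its mean internal support, with zeros counted, is at least 0.7 after division by 100. Evidence for the size of the gap is narrow and comes from bacteria, so we will plot the new scores against the supplied ones to see its size in sedges.

We will then infer concatenated trees from the qualifying loci and from the full screened set, using IQ-TREE with model selection and several independent searches. The scoring program, models, threshold and proportion kept will accompany this comparison, since two nearly identical locus sets would be expected to agree.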